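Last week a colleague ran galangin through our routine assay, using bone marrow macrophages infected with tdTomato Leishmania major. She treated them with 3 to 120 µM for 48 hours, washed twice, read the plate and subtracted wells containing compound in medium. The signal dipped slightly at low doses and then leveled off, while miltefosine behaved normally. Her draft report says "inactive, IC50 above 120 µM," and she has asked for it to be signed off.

Most people would first add another wash or raise the top dose, but neither is a dependable fix. Galangin, like some other flavonol aglycones, can add red background to macrophages at a few tens of micromolar, even after washing. Rising background can cancel falling parasite signal. Her cell-free blanks miss retained compound, and miltefosine says nothing about galangin's own light, so "inactive" is unsupported.

She should repeat the series on chamber slides, fix and Giemsa-stain them, and score amastigotes in 200–500 macrophages per culture under oil. For each culture, percent infected × mean amastigotes per infected macrophage gives an index. Fitting 100 × (1 − treated index/vehicle index) against dose by nonlinear regression gives the IC50 to report.

She should also read washed, uninfected cells at each dose, discarding fluorescence wherever background exceeds vehicle scatter or infected signal climbs. Subtracting these cell blanks might help, but that correction is unproven and must be checked against counts. Finally, she needs a 48-hour macrophage CC50, because a CC50/IC50 near one would suggest host damage.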